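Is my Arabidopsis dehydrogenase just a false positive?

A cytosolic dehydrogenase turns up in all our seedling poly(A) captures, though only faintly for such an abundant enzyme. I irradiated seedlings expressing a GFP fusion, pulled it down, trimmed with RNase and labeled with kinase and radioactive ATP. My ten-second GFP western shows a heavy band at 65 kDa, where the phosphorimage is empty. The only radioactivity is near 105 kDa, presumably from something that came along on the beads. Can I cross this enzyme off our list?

Best answer: Keep it until you know whether the 105 kDa band contains your fusion. Looking only at 65 kDa assumes that all copies bind alike. A rare form that binds well and runs elsewhere would also give faint capture, and ten seconds may be too short to show it.

Run inputs and pull-downs washed in 1 M NaCl from irradiated and unirradiated seedlings, alongside untagged plants and a known binder. Image the entire membrane, then probe that very membrane for GFP, including long exposures. Compare every radioactive band with every GFP band. A match counts only if untagged plants lack both signals.

If you find GFP at 105 kDa, look there in the unirradiated lane. An unlabeled GFP band means that crosslinked RNA is not causing the shift, although the form could still have arisen in your extract. If the band needs UV to appear, consider an RNA adduct or crosslinked partner and titrate the RNase.

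Exclude cleavage after lysis too, particularly if any label runs below 65 kDa. See whether the band grows as extract stands, fades with protease inhibitors or vanishes when GFP is on the other end.

Then divide each band's background-subtracted radioactivity by its own unsaturated GFP signal. Using total GFP understates a form's labeling by a factor of 1/f, where f is its fraction of the recovered protein. Estimate its share in the plant from the input, since beads can enrich it. If some treatment improves capture, check that the form and its label rise together there.

A UV-dependent, tag-dependent match, with cleavage excluded, supports a binding subpopulation. Precedent is thin, so follow up with denaturing repurification and mass spectrometry. Unmatched label may indeed be a partner's. Either way, the 65 kDa form could still bind RNA that crosslinks or labels poorly.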